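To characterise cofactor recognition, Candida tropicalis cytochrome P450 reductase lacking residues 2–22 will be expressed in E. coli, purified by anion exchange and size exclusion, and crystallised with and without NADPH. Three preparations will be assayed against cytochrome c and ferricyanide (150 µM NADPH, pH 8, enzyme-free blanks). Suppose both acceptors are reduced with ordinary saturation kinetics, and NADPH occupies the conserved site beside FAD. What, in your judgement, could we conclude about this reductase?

Made without its membrane anchor, the reductase folds in the bacterial cytoplasm, acquires FAD and FMN, and then spends hours in flavin-free purification buffers. The more loosely held FMN could escape. Ferricyanide can take electrons from FAD alone, but cytochrome c reduction depends on FMN, so activity with both argues against wholesale loss. Partial loss would lower the apparent turnover number without changing the qualitative reading.

In the cuvette, the enzyme meets NADPH and an acceptor and is measured within seconds to minutes. At pH 8, NADPH is stable over that interval, and the blanks account for direct chemical reduction.

The wait in a crystallisation drop is much longer. There, the enzyme accepts hydride and slowly passes electrons to oxygen, so over days much of the NADPH probably becomes NADP+. Ordinary electron density would scarcely distinguish them. This would matter for a claim about hydride transfer geometry, but both forms use the same 2′-phosphate and adenosine contacts, so the identification of the recognition site holds.

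The reasonable conclusion is that the truncated protein is a functional diflavin reductase that binds its nicotinamide cofactor in the conserved manner, and that residues 2–22 are unnecessary for cofactor binding or reduction of these soluble acceptors. The kinetic constants are apparent values at 150 µM NADPH, and the ligand is best described as NADP(H). Electron delivery to a membrane-bound P450, which often needs the anchor, remains untested.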